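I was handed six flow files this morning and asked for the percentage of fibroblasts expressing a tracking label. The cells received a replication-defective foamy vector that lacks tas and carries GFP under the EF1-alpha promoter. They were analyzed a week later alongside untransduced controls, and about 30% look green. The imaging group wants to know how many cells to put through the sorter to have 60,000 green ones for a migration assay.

Most people would first divide the target by the green fraction. That would mislead me if I were using a constitutive marker to predict Tas activity, because many marked genomes can be silent or defective. Here the vector has no tas, and the imaging group needs only the EF1-alpha-driven GFP that I measure directly. No second activation step is involved. I will gate live single cells against the untransduced controls, report the green percentage, and recommend 60,000/0.30, or 200,000 cells, plus the normal allowance for sorting losses.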